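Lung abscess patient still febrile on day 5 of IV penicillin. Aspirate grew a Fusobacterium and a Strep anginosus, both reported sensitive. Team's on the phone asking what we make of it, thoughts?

Fever at day 5 doesn't yet mean failure, as lung abscesses often take 7 to 10 days to settle. Even so, I'd advise broadening from penicillin alone and checking for undrained pus, especially if the patient isn't otherwise improving.

These infections are polymicrobial, and culture readily misses beta-lactamase producers such as Prevotella, which can protect susceptible neighbours. Suggest ampicillin-sulbactam 3 g IV every 6 hours or co-amoxiclav 1.2 g IV every 8 hours, adjusted for renal function. Adding metronidazole 500 mg every 8 hours to the penicillin is an alternative, but it won't cover the streptococcus alone. Use piperacillin-tazobactam if hospital acquired, with MRSA cover if there are risk factors.

The main thing not to miss is empyema, which S. anginosus is prone to cause. Ask about the trend in temperature, CRP and oxygen requirement. If it's flat or worse, get a pleural ultrasound today and a contrast CT, which will also show an enlarging cavity or obstructing lesion. Tap any significant effusion, and drain it if there is pus, a positive Gram stain or a pH of 7.2 or below.

With these organisms, also consider infection elsewhere. Repeat blood cultures, image the neck veins for Lemierre's if there was a sore throat or neck pain, and get an echo for bacteraemia or a new murmur. Headache, neurological signs or abnormal liver tests should prompt a search for brain or liver abscess. If the patient looks well, check the line and consider drug fever or C. difficile.

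At our end, run nitrocefin on the Fusobacterium, review the Gram film for anything that didn't grow, and extend the anaerobic incubation. Gradient strips can miss penicillin resistance in fastidious anaerobes, so if the Fusobacterium was tested that way, confirm by agar dilution before anyone narrows back to penicillin, even if nitrocefin is negative.

Reassess in 48 to 72 hours. Sepsis or significant haemoptysis needs urgent escalation. A cavity over about 6 cm, or no response by 10 to 14 days, warrants a respiratory or thoracic opinion on drainage and bronchoscopy, with TB and fungal cultures.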